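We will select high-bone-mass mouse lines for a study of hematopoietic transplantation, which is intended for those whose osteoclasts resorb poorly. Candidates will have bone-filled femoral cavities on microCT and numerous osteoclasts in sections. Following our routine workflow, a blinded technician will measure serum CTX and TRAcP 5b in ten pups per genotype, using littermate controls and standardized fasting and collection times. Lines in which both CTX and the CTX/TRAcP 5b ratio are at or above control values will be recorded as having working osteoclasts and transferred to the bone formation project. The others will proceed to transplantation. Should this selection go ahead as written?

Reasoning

Filled marrow cavities with numerous osteoclasts already suggest cells that form but resorb poorly, so serum results would need to be convincing to overturn that. Littermates, blinding and standardized collection cover age, handling and feeding effects. A large osteoclast population could bring total CTX up to normal despite weak individual cells, but dividing by TRAcP 5b should catch that.

The rule still assumes that CTX comes from resorbing mineralized bone. What would defective osteoclasts be doing in these pups? Cells that cannot acidify the resorption space fail to dissolve mineral, but they remain alive and can still release proteases. Collagen without a mineral coating may remain digestible, and CTX reports collagen cleavage whether or not mineral was removed.

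Could there be enough exposed collagen to matter? Pups are rapidly making and turning over matrix, and some osteopetrotic mutants also have rickets. With Tcirg1 loss, for example, impaired gastric acidification reduces calcium absorption and leaves abundant unmineralized osteoid. Numerous osteoclasts on that surface could plausibly release substantial CTX while failing to clear the cavity. Healthy littermates lack that excess substrate, so they wouldn't correct for it. High TRAcP 5b will still pull the ratio down in some defective lines, but I wouldn't trust it to do so in all. I can't say how often both values would pass, though the error would remove just the lines you want for transplantation.

I wouldn't go ahead with the transfer rule as written. Keep the serum measurements, but before reassigning any line, grow its osteoclasts from spleen precursors on mineralized bone or dentine and compare excavated pits per osteoclast with littermate cultures. Lines that excavate poorly should proceed to transplantation whatever their CTX and ratio show.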